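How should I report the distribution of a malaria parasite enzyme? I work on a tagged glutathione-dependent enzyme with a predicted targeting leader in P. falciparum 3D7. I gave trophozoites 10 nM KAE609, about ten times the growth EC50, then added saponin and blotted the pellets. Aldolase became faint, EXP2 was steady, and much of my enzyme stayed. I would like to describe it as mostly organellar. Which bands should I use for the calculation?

A pellet band like yours arises from two sources: protein held in organelles or on membranes, and cytosolic protein that failed to get out. KAE609 inhibits PfATP4, cholesterol accumulates in the parasite plasma membrane, and saponin can then make that membrane leak. How completely a protein leaves depends on both the protein and the dose.

Your dose may be ten to a hundred times too low. Growth EC50 does not measure leakage, and even complete aldolase loss is insufficient. Another cytosolic enzyme can be partly retained at 100 nM and gone at 1 µM. Subtracting residual aldolase will therefore not rescue your estimate. Repeat it this way.

1. Synchronize to about 30–34 h post-invasion in normal-sodium medium. Rings and low-sodium-adapted parasites cannot be counted on to respond.
2. Test that your saponin lot frees aldolase from drug-treated cells only. Since you still see some aldolase, check the lot and a smear before changing the dose.
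3. Incubate matched portions of roughly ten million infected cells for 2 h with vehicle, 100 nM or 1 µM KAE609. The last is the one to interpret.
4. Without removing the drug, bring saponin to 0.05%. Wash twice with PBS, solubilize in 2% SDS and load equal parasite numbers.
5. Detect your enzyme, aldolase, EXP2 and soluble luminal markers, which reveal organelle damage.
6. Calculate retention = (enzyme/EXP2 with drug) ÷ (enzyme/EXP2 with vehicle).

Disappearance supports a cytosolic location, while a band surviving 1 µM suggests an organellar or membrane-associated pool. If retention drops between the two doses, add more concentrations and seek a plateau before giving a percentage.

The 1 µM recommendation rests on tagged isoforms of a single enzyme, and the minimum effective dose is unknown. Your best check is a leaderless construct, which should be released entirely. Identifying the organelle will take imaging with markers.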